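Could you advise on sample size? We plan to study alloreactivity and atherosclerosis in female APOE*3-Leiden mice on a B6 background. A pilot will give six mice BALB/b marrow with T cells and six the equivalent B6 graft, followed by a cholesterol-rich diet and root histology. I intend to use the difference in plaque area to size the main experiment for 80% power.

A power calculation inherits the meaning of the difference you feed it, and yours spans two genetic sources. Where the source affects the outcome in its own right, that difference combines treatment with heredity, and replication cannot unmix them.

Your BALB/b recipients will acquire macrophages from a plaque-resistant strain. If that offsets the alloreactivity, the calculation could demand an absurd number of mice, or size a study to demonstrate spurious protection. In Ldlr-deficient recipients, BALB/b grafts can undercut B6 grafts in plaque area while their T cells enlarge lesions. Donor background is probably responsible, though results conflict between labs, so test for it in your strain.

Expand the pilot to include each donor's marrow alone, which will give a rough view of the donor effect. Make BALB/b marrow with versus without T cells your primary comparison, and set numbers from its variance and the smallest increase worth detecting. Retain the B6 pair as the test of whether mismatch is required, allowing enough animals for the donor-by-T-cell interaction. Budget provisionally for about fifteen per group, and revise that from your pilot.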